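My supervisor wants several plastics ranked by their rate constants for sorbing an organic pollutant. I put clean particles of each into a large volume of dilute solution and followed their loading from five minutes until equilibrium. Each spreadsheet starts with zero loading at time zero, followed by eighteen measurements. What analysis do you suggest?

Discard each zero row and fit the remaining loadings to q = qe − (qe − q0)exp(−kt), treating q0, qe and k as unknowns. Both changes matter, because retaining the origin largely defeats the free intercept.

Clean plastic often absorbs a sizeable share early, before internal diffusion settles, and q0 stands for that share. Without it, k can come out up to about ten times too high, scrambling your ranking with little visible misfit.

Rank by the new constants, but treat gaps under about twofold cautiously, as this correction is approximate. See whether the order survives dropping the earliest measurement.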